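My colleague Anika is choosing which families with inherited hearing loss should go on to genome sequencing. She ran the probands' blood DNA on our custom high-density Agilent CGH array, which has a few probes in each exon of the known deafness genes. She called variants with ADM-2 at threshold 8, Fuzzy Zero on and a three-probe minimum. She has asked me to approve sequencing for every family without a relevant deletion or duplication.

Array data arise as each probe compares patient and reference DNA at one spot. A germline single-copy loss pulls the log2 ratio towards −1 and a gain towards +0.58, but an exon-sized event moves only a few probes. Technical artifacts can move dozens slightly. Since ADM-2 scores approximately |mean ratio| × √(probe count) / noise, long artifacts can pass 8 while real exon changes barely pass 6.

Anika's negative families may therefore include some whose answer is already on the array. Threshold 8 can cost about half the true calls for little gain in precision, and Fuzzy Zero and the three-probe minimum also lose real ones. I would approve the list after this reanalysis.

First, check the derivative log ratio spread, aiming for 0.2 or less and repeating arrays at 0.3 or more. Rerun at threshold 6 with Fuzzy Zero off and centralization and GC correction on. Accept intervals of two or more probes with an absolute mean above 0.3.

Next comes the main safeguard. Retain a call only if at least a third of its probes reach +0.5 for a gain or −0.8 for a loss, with two required in a three-probe call.

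She and I should then each read every profile, uncalled exons included, and grade candidates as likely, possible or unlikely against their neighbours and the noise. Before withdrawing a family from sequencing, confirm its variant by qPCR, taking particular care near centromeres. Replicate some samples to estimate misses.

Support for the exact cutoffs is thin, so she should tally which confirmed and refuted calls survive each setting before committing. Small known variants are essential because large ones always pass. Compressed true ratios justify looser cutoffs, and suspected mosaic samples must be analysed without these amplitude filters.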